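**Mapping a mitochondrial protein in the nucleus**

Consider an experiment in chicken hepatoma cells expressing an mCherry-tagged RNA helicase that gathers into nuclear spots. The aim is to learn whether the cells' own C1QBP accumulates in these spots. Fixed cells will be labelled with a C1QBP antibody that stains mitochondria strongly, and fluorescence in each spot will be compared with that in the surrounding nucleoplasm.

An unstained spot is informative only if the antibody can detect its target there. One antibody against C1QBP (p32) labels an overexpressed fusion in cytoplasmic clumps and nucleoplasm while leaving its fluorescent nuclear puncta unstained. This is a qualitative finding with one protocol, and its extension to endogenous protein is unsettled, so each reagent needs testing.

Prepare cells co-expressing the helicase and a C1QBP fusion that retains the epitopes and reaches the nucleus. N-terminal GFP on chicken residues 76–278 is suitable. Process them exactly like the experimental cells, with the same primary antibody and a far-red secondary. First verify labelling of the fusion's diffuse or cytoplasmic pool. Then select helicase spots by their GFP fluorescence and examine the far-red channel. An antibody against the helicase or a tag cannot stand in for this step.

When far-red enrichment accompanies GFP, a negative endogenous result is reported as "no detectable enrichment". When GFP never reaches the spots, the antibody is unvalidated there. When green spots go unstained, endogenous recruitment is reported as undetermined.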